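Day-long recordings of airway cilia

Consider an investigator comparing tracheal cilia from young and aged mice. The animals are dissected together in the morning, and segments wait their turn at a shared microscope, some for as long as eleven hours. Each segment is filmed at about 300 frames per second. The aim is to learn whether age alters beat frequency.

The frequency of excised cilia depends on their bath and on how long they have spent in it. Ordinary saline lets them stop within hours. Potassium preserves normal function for about two hours, after which beating slows unless glucose is also present. Calcium, magnesium and buffer, although customary, need not be added.

A sufficient bath for twelve hours contains 150 mM NaCl (8.77 g/L), 4.15 mM KCl (0.309 g/L) and 10 mM anhydrous D-glucose (1.80 g/L). Use it from dissection onward, holding segments at 37–37.5 °C without added CO₂. Do not refrigerate the waiting tissue, because several cold hours can cost about half the beating cells.

Sustained beating is not constant beating. In this bath, frequency climbs by roughly a third for unknown reasons, and it also climbs in rich medium. Filming all the young animals first would thus make the aged ones look faster. Alternate the groups and compare them at matched times after dissection.

Because the recipe has had little testing, verify transport, viability and pH in a full-length rehearsal.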